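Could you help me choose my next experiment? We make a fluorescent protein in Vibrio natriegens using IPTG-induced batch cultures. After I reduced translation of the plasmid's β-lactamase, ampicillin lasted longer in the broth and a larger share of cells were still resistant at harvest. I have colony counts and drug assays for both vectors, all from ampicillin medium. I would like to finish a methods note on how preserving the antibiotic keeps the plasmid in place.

Your next experiment should leave the ampicillin out. The edit both spares the drug and cuts the cost of making the marker, and your flasks cannot tell those effects apart.

Grow each vector with and without ampicillin, both induced and uninduced. Plate at induction, every few hours, and the next morning. Use plain agar alongside a selective dose that kills the empty host but fully recovers carriers of the weaker marker. Divide selective counts by plain counts to get retention, and take new minus original as the gain.

Now compare that gain between media. If it is about as large without ampicillin, drug preservation does not explain it. If it falls or disappears, selection has a role. Check this against the measured time that the broth stays inhibitory, which may end early in production.

In induced T7 cultures of E. coli, essentially the whole gain can persist without drug. Lower burden is the probable but unproven reason. Your host may differ, so report drug stability and retention separately until you have the answer.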